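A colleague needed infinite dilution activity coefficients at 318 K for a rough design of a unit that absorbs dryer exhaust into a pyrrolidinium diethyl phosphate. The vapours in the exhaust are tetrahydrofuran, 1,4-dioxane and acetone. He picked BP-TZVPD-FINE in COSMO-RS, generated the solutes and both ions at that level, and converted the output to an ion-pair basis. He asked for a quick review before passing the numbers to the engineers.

Most people would reach first for the highest level available, as he did, and for this exhaust that is a sound choice. The habit causes trouble in diethyl phosphate liquids when absolute values are wanted for alkanes, cycloalkanes or alkenes. FINE tends to exaggerate those by roughly five to ten times, and the humble BP-SVP-AM1 does better despite erring low.

His stream consists of two cyclic ethers and a ketone, with no hydrocarbon among them. FINE generally handles these families well, often to within a few tens of percent, so there is no reason to redo the work at a cheaper level. His input files match the parametrization, and his values are already on the basis used in experiments.

The numbers can go to the engineers unchanged, with the usual request to see how sensitive the absorber size is to errors in them. Accuracy has not been consistent from one laboratory to another, so before the design is fixed he should compare a value, such as acetone's, with a measurement in this liquid or one sharing its anion.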